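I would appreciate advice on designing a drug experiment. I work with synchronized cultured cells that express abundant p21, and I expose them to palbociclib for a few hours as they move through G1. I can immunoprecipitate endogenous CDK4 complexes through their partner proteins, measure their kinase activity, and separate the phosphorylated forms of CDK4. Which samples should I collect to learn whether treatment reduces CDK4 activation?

Collect whole lysate, cyclin D precipitates and p21 precipitates from the same cultures, since each answers a different question.

Whole lysate tells you whether the drug worked. Time the harvest with DNA labeling, then titrate against phosphorylated pRb divided by total pRb.

Cyclin D1 and D3 precipitates show the capacity of the kinase once washing has presumably removed the drug. Expect their activity and T172 phosphorylation to survive treatment. Read alone, they would suggest that an effective dose had failed.

The p21 precipitate should lose both signals. Read alone, it would suggest that CDK4 activation had fallen everywhere. The likely explanation is that active complexes lack p21 after treatment, even though most complexes contain it beforehand.

For every precipitate, blot CDK4, cyclin and p21. Report CDK4 recovered, activity divided by that amount, and the most acidic two-dimensional spot as a fraction of all CDK4. Use continuous roscovitine as a control that lowers cyclin-bound phosphorylation.

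The supporting evidence is narrow, so repeat these comparisons whenever you change cells, inhibitor or treatment length.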